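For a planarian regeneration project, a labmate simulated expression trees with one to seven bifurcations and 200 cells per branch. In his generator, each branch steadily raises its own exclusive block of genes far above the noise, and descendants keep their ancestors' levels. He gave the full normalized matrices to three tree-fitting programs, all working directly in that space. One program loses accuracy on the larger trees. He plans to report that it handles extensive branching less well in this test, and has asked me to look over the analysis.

Each branch has its own block of genes, which stays raised in its descendants. Every new segment therefore travels in a direction that no other segment uses, and cells far apart on the tree are also far apart in expression, however many forks are added.

Falling accuracy can mislead when a generator takes unconstrained steps between waypoints, as Splatter's paths mode does. Larger trees then tend to have unrelated segments lying close together, and programs that link across those gaps are penalized for something other than complexity. His construction rules that out. The programs also work in the full space, so no projection can fold the branches together. He has no reason to discard large trees or to rebuild the benchmark to escape such overlaps, and the ordinary analysis can go ahead.

1. Keep all seven levels. Cells per branch are already constant, so the larger trees are sampled as densely as the small ones.

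2. Compare inferred and true branch labels using normalized mutual information. A program then loses credit both for breaking up a true branch and for fusing distinct ones.

3. Take the cells on the longest true path from root to tip. Count the pairs placed in the right order, C, and in the wrong order, D, and report gamma = (C − D)/(C + D). Cells on parallel branches are left out because their order is not comparable.

4. Plot both scores against bifurcation count for each program, showing the spread across replicate simulations.

If the decline exceeds that spread, it belongs to the program, and his reading is right. His wording already confines the claim to this test, which is appropriate because one generator cannot establish a universal ranking. I would approve the report as planned.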